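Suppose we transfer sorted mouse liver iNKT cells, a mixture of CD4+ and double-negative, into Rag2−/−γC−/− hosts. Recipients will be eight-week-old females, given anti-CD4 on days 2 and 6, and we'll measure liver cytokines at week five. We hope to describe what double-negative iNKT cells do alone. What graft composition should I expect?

Your treatment ends about a month before your measurement, with room for the graft to multiply in between. Across such a gap, carrying an antibody's target is no guarantee of lasting absence. If CD4+ iNKT cells are present at week five, you would assign their cytokines to the double-negative subset.

There is a nearby reason for suspicion. When lung MAIT cells go into these hosts, brief early anti-CD4 plus anti-CD8 removes conventional T cells, yet the eventual MAIT frequency and subset mix barely move. The cause is unknown, so I can't promise that iNKT cells follow suit.

Allow for a mixed graft, and settle it with a pilot. Record the input split, then count both subsets in treated and untreated recipients at week five. Use a CD4 staining clone that the depleting antibody doesn't block. Call the graft double-negative only if CD4+ cells really are missing then.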